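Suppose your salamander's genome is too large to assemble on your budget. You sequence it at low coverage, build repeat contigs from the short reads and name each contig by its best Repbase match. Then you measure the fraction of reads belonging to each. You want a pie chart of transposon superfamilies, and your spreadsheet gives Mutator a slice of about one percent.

Now, who decided that those reads were Mutator? The reads took the name from a contig, and the contig took it from a database entry. If that entry is mislabelled, everything assigned through it lands in the wrong slice. Sequencing deeper just measures the wrong slice more precisely. And Repbase has carried vertebrate Mutator entries with no recognisable Mutator transposase.

So before you draw anything, pull out the contigs and the entries that named them. Translate all six frames. Compare them with independent, trusted transposases from diverse Mutator clades, with hAT and P as alternatives. Then comes the deciding step: add them to a curated alignment of the Mutator catalytic domain. Do the two aspartates, the glutamate and the blocks around them line up? Put a known divergent member, withheld from your references, through the same test to see that it passes.

Add up reads only for supported families, and show the rest separately. If no family survives, write "none confirmed" and footnote the one percent. Don't write "absent", because short contigs and decayed elements can both miss the domain.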